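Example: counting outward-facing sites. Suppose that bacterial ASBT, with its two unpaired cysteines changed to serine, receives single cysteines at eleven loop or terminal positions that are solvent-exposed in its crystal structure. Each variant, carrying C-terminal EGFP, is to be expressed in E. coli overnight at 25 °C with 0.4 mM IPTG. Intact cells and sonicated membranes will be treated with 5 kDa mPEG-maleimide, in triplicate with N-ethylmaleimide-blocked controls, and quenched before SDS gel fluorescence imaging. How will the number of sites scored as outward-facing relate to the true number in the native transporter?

The number scored should equal, or come very close to, the true number of outward-facing positions among the eleven tested.

The PEG reagent does not cross an intact inner membrane, so only periplasmic cysteines give a substantial band shift in whole cells. Sonication exposes both faces, allowing cytoplasmic cysteines to react as well. A site that shifts in both preparations is therefore outward-facing, and one that shifts only after sonication is inward-facing. The N-ethylmaleimide controls confirm that the shifts come from thiols.

Could the substitutions distort the protein enough to give a false map? To change the count, they would have to move a loop across the membrane or bury its cysteine. That is unlikely here. Serine is a conservative replacement, the two native cysteines form no disulfide, and each new cysteine occupies an exposed position where substitutions are usually well tolerated. Orientation is set by the hydrophobic helices and the overall distribution of positive charges, which these changes barely alter. A variant could even lose transport activity while keeping its topology. In addition, C-terminal EGFP generally fails to become fluorescent when the fusion aggregates, so the gel mainly reports properly inserted protein.

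Labelling need not be complete, since each site is scored by the presence of a reproducible shift. The positions that shift in intact cells can thus be counted as the native transporter's periplasmic sites within this set.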